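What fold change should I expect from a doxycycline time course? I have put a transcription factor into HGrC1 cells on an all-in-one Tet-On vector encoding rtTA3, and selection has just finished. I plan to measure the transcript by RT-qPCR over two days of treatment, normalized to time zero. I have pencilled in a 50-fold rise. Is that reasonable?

A Tet-responsive promoter answers to every Tet transactivator in the cell, including any left from immortalization. HGrC1 was made with a Tet-Off system and still expresses tTA, which activates that promoter without doxycycline. Adding the drug releases tTA and lets rtTA3 take over the same operators. Pencil in high expression at time zero and a fold change near one.

Continuous expression from such vectors has been reported in this line. The flat response is inferred from the mechanism, so check it on treated and untreated wells at 0, 24 and 48 hours. Take ΔCt as transgene Ct minus reference Ct, and calculate induction as 2^(untreated ΔCt − treated ΔCt). Look at baseline ΔCt itself, because setting time zero to one conceals a promoter that is already on. A ratio near one with plentiful transcript fits tTA activity, while scarce transcript suggests failed delivery or activation.

Tetracycline-free serum will not help, as it leaves tTA fully active. If timing matters, move to a cumate switch or a host without tTA.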